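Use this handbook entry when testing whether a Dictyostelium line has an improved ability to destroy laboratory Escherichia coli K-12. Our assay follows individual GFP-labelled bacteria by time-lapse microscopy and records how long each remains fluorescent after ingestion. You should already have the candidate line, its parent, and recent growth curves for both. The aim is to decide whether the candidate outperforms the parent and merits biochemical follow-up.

1. Time the parent first. If it finishes within about five minutes, a better line has little scope to stand out, and you must slow the baseline. If it is already slow, keep your normal density and go to step 3.

2. Find a slower condition using only the parent. Harvest at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL, and adopt the lowest density giving a 15–20 minute median with normal movement and feeding. This step matters most. With Klebsiella, dense growth slows destruction severalfold, but the mechanism is unknown and E. coli may behave differently. If no density works, a negative comparison remains inconclusive.

3. Bring both lines to the chosen density. Inoculate at target/2^(t/d), where t is hours of growth and d is that line's doubling time. Count again at harvest, because an overgrown parent can make an ordinary candidate look fast.

4. Wash both partners in pH 6 phosphate buffer containing 100 mM sorbitol to remove medium. Let the bacteria settle and add roughly one amoeba for every three, so that single ingestions can be followed.

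5. Record five planes, spaced 3 µm apart, every 30 seconds for two hours. The stack distinguishes lost fluorescence from lost focus.

6. Aim for about 30 bacteria per line in each of eight independent experiments. Always include the parent, because baselines vary between days.

7. Plot Kaplan–Meier curves from ingestion, censoring bacteria that remain bright at the end of tracking so that slow events still contribute. Integrate over 0–75 minutes and calculate 100 × parent area / candidate area. Each experiment supplies one replicate, with scores over 100 indicating faster destruction.

8. Rule out other explanations. Verify that the parent stayed slow, scores are unrelated to harvest counts, and the lines have similar phagocytosis and macropinocytosis rates. State the density in your report, since an advantage may not hold in thinner cultures.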